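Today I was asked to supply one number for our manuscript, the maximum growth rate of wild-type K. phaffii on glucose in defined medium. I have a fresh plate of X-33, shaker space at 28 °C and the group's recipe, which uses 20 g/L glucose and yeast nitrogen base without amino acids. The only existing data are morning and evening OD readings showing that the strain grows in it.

Those readings show that it grows, but I need to know how fast it can grow. X-33 comes from the histidine auxotroph GS115, and its His4 still has glycine in place of the conserved cysteine at position 557. It is slow without histidine, so following our recipe could leave me measuring histidine supply.

First, I need the right strain. The manuscript says wild type, so I will request Y-11430 (CBS7435), the unmutagenized ancestor. X-33 has over 70 other mutations from GS115 and an altered cell wall, which no histidine dose will repair.

Second, X-33 gets filter-sterilized L-histidine from the preculture onward, so that it enters the main flask already well supplied. My base will be 13.4 g/L yeast nitrogen base with ammonium sulfate and without amino acids, 0.4 mg/L biotin and 100 mM potassium phosphate at pH 6.0.

Third, the dose must match the biomass. Yeast yields roughly 0.5 g of cells per gram of glucose and needs 10–15 mg of histidine per gram of cells. Our 20 g/L glucose would demand 100–150 mg/L. I will drop to 5 g/L, which 40 mg/L should cover.

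Fourth, I will grow both strains in triplicate with 0, 40 and 80 mg/L. Hourly readings will let me separate lag from exponential growth and take µ as the slope of ln(OD) against time. I have no dependable figure for the bias, so I will calculate it as 1 − µ(without)/µ(with).

Fifth, I will accept 40 mg/L if 80 mg/L is no faster, and otherwise double again. The ancestor should barely respond. Any gap left between the supplemented strains would suggest effects of the other mutations.

Finally, the manuscript gets the Y-11430 rate, with X-33 listed separately and the supplement stated for each. Anyone modelling the supplemented cultures should allow histidine uptake, limited to consumption or biomass demand.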